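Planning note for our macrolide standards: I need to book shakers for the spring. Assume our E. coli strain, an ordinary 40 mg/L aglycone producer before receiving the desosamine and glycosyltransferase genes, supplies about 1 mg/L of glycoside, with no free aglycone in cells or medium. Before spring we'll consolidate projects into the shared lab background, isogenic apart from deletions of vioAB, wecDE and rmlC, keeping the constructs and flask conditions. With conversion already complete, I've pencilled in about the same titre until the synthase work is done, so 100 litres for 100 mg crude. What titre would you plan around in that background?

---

The number that bothers me is the missing aglycone. The strain made 40 mg/L, and 1 mg/L of glycoside accounts for only about 2% of that. Finding no free aglycone shows that none accumulates, but it doesn't show that it all received desosamine. Either synthesis collapsed when the new genes arrived, or the macrolactone is ending up in something you aren't counting.

Expression burden or macrolide toxicity could reduce synthesis, in which case your estimate would hold. A roughly fiftyfold drop is a lot to blame on burden, though, and E. coli is fairly tolerant of macrolides. Degradation of the bare ring also seems unlikely, since the same host accumulated it before.

That leaves the glycosyltransferase. Macrolide transferases can accept several TDP-sugars, and E. coli supplies its own. Aglycone carrying rhamnose or an acetylated amino sugar would escape both an aglycone assay and one targeted at your product, making conversion look complete.

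Your deletions bear directly on this. The rmlC, vioAB and wecDE genes serve pathways that turn TDP-4-keto-6-deoxyglucose into just those host sugars, and desosamine comes from the same intermediate. Removing them should both eliminate rival donors and feed your pathway, so diverted aglycone could become the glycoside you want without any synthase improvement. Full recovery would give somewhat over 50 mg/L with the sugar's added mass, although burden and limited desosamine supply will probably keep you well below that.

I think a substantial rise is more likely than an unchanged titre, though its size is a rough estimate. I'd plan around 10 mg/L, or about 10 litres for 100 mg crude, and confirm it with one small flask comparison in the deletion background before giving up the remaining shaker space.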